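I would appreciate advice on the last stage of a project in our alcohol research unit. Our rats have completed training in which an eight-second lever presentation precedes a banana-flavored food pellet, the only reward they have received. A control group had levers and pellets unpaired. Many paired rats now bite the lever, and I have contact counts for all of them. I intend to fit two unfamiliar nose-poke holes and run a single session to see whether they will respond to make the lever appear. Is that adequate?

Yes, one session is a reasonable plan. The concern about a single test arises with ethanol cues, where conditioned reinforcement may turn up only in some later sessions and only in sign-trackers, the rats that engage the lever. That calls for about four daily tests. Exploration of new holes is an unproven explanation for the lag, and brief habituation does not reliably remove it.

Your lever predicted food, however. Other laboratories commonly detect reinforcement by food cues in one session, with no habituation described, so proceed as you intended.

1. Classify the sign-trackers from your training counts before testing. Decide on your comparisons at the same time, including whether these rats differ from the rest of the paired group.

2. Remove the food cup and mount the two holes. Counterbalance the active side within each group, and confirm that both sensors register.

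3. Run the session with no pellets. Extend the lever for 2.5 seconds after each of the first three active responses, and thereafter for every second response on average, a variable-ratio 2 schedule. Record inactive responses, but give them no consequence.

4. Allow 30 minutes from the first active response. Stop at 60 minutes for any rat that never makes one.

5. Take the paired group's active minus inactive difference and subtract the controls' difference. Test the interaction of group and hole, and correct additional comparisons for multiplicity. The inactive hole accounts for general activity, and the controls account for any appeal of a moving lever itself.

6. Report lever biting during the test separately, since it indicates attraction without proving that the cue strengthened poking. If you relate training contacts to active pokes, do so within each group.

A reliably greater preference in paired rats supports conditioned reinforcement, and you can report it from that session. Outcomes do vary between laboratories, so look at the estimate and its confidence interval to check that the procedure is sensitive in your chambers.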